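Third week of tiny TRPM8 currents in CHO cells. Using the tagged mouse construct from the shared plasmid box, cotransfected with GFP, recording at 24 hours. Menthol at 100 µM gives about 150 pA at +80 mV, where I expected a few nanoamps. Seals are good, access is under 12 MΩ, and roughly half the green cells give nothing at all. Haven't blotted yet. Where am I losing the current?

My first suspect is the plasmid, since a shared stock may carry a mutation or a tag that impairs the channel. Send it for whole-plasmid sequencing, and compare a fresh prep with a proven untagged TRPM8, blotting for the tag in parallel.

- If only the untagged channel works, replace the construct. A missing band near 130 kDa (plus the tag) suggests poor expression, while a strong one points to trafficking or gating.

- If both give many silent green cells, suspect low expression, because GFP doesn't guarantee channel. Use about 1 µg of TRPM8 to 0.1 µg of GFP per 35 mm dish and wait 48 hours. An IRES-GFP vector is the fallback.

- If both give small or fading currents, check the conditions. Warmth opposes activation and calcium entry depletes PIP2, so record at about 22 °C in calcium-free bath, with 5 mM EGTA and 2 to 4 mM MgATP inside, soon after break-in.

For a quick check today, apply fresh 500 µM menthol in bath cooled to 15 °C and step to +120 mV. Nanoamp currents mean the channels are at the surface but understimulated. If the current stays tiny, stop patching this prep and get a working plasmid from a lab that records from it.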